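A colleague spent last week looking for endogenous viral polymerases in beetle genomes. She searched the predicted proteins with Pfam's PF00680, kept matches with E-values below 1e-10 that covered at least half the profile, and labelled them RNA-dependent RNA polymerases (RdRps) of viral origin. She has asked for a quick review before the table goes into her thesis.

Filtering by E-value and coverage is customary, but it cannot establish viral origin here. PF00680's source alignment has included reverse transcriptase (RT) relatives, so beetle retroelement proteins may pass both filters.

She should make a tree of that alignment, identify its RdRp and RT groups from characterized members, and train one profile on each. After rescoring her table with both, she should retain only proteins with a higher RdRp bit score, leaving near ties unassigned. If her release contains no RT group, she can skip the split but should still compare her candidates against RTs.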